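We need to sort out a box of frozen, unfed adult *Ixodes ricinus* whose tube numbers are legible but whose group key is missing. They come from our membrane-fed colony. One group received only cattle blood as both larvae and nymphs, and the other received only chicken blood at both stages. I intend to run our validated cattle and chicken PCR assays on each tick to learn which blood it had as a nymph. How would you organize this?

You can read the detected species as the nymphal blood source.

That reading is risky when the two immature meals could have come from different species. Larval-host DNA is found in some laboratory-reared, membrane-fed adults of *I. ricinus*, and can be mistaken for the nymphal meal. Labs do not all see the same thing, so anyone whose ticks might have changed hosts should check with known, contrasting meals and controls.

Each of your ticks had the same kind of blood both times. Whichever meal supplied the DNA, it names the same species and the same group. Here is the plan.

1. Make a fresh sheet of tube numbers, and keep each tick separate throughout.
2. Rinse the ticks to remove surface material and extract them with clean tools, including your usual extraction blanks.
3. Run both assays on every extract, with cattle DNA, chicken DNA and no-template controls on each plate.
4. Accept a plate when its positive controls amplify and its blanks and negative controls stay clear.
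5. Enter cattle-positive ticks as cattle-fed and chicken-positive ticks as chicken-fed. Those entries apply to the nymphal meal as well as the larval one.
6. Leave ticks with no signal unassigned. Meals often go undetected in unfed adults, so a negative cattle assay alone does not put a tick in the chicken group.
7. Leave any tick positive for both unassigned too, since neither feeding schedule explains that result, and handle it as you would any failed sample.

There is no reason to rear extra ticks or mark the stage as uncertain for this job. Run the two assays and rebuild the key from the clear positives.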